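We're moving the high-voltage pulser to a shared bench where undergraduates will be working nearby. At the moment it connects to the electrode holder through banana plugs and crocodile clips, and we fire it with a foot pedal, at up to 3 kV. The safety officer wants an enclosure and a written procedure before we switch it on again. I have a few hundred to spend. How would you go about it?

I'd put the holder inside an interlocked box and get rid of the crocodile clips and pedal. A 3 kV pulser can kill, and its capacitors can stay charged after switch-off. Agree a sketch with the safety officer before buying anything.

Allow about 80 for a hinged polycarbonate box, fixed to the bench with a drip tray inside, and 120 for cable and touch-proof connectors rated for at least 5 kV. SHV connectors suit this, but use one per conductor if the output floats, keeping the shells earthed. Ordinary shrouded banana plugs are usually rated to only 1 kV. Wire the holder permanently with strain relief, and cover the terminals at the pulser too.

Spend another 150 or so on a positive-opening lid switch, an emergency stop and a key switch. Connect these to the pulser's interlock input so that an open lid or broken wire disables charging. If it has none, have your electronics technician make them cut the mains through a contactor with manual reset. Cutting power doesn't remove stored charge, so have them verify the internal discharge circuit and measure how long it takes. Replace the pedal with a guarded hand button, since anyone can step on a pedal.

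Keep the procedure to one page on the box. The operator inspects the leads, checks that the bench is dry, loads with the key out, closes the lid, warns neighbours, arms and fires. Afterwards they disarm, remove the key, wait the posted discharge time and confirm zero voltage before opening. Name the trained users, prohibit lone working and say that any arc or misfire means stopping with the lid shut. For a shock, cut power before touching the person, call emergency services, and use CPR and the defibrillator if needed. Any shock needs medical assessment.

Finally, demonstrate the interlock to the safety officer at low voltage into a dummy load, recheck it each session, and store the key away from the bench.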